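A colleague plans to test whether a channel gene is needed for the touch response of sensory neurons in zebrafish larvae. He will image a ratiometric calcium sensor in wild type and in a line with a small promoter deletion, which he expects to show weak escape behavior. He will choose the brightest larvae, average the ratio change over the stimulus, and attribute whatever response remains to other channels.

The weak point is the last inference, which treats the deletion as a null. Poor escape would not prove that these neurons lack all gene function. In C. elegans, a promoter allele and a null of tax-2 both impair CO2 avoidance, yet the late calcium rise in AFD grows with the first and disappears from recordings of the second. Whether anything similar happens in his fish needs checking.

He should add a true null carrying the same sensor, with wild-type controls at each mutant's settings. He should also genotype dim larvae instead of discarding them, since nulls could be among them if sensor expression depends on the gene.

The single average should give way to (Rf − R0)/R0 for each phase, comparing the ratio in that phase with its baseline. Otherwise a loss in one phase can be offset by a gain in another. Before calling any phase absent from a dim null, he must see it in wild type dimmed to the same signal at the same exposure.

I would approve the plan with these changes, crediting other channels only with responses that persist in the null.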